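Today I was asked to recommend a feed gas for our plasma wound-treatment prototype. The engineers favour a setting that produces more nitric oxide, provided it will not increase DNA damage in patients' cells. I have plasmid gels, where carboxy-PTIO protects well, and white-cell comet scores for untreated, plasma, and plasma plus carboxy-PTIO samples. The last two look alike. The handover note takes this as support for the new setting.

My recommendation depends on why those scores match. Nitric oxide might be irrelevant, or the scavenger might have replaced plasma damage with its own. Carboxy-PTIO alone can leave lymphocytes at roughly 60% damage, with plasma adding nothing. Support for that is limited, and other cell types can tolerate it, so anyone using these data needs to check our cells.

I will request unexposed slides with carboxy-PTIO, solvent, buffer and a positive control under the original conditions. If the scavenger raises damage beyond replicate scatter, I will reduce dose or time and recheck plasmid protection, or change reagent.

Then I need three independent exposure series, including zero and staying below saturation. After plotting them, and only if baselines are low and similar, I can take protection as one minus the scavenger's rise divided by the vehicle's rise. Subtracting a high baseline would manufacture protection. I also want an unrelated scavenger to agree.

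Meanwhile, I will tell the engineers that nitric oxide's role is undetermined because reagent damage is possible. These scores cannot justify the new setting.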